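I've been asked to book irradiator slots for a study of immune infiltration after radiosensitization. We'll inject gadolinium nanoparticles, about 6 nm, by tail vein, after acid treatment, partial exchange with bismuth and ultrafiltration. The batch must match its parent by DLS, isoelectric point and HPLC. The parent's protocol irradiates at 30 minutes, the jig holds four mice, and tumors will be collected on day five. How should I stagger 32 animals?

Any timetable I draw assumes that a delay belonging to one material survives its reprocessing. That is shaky close to a sharp cutoff, where a change too small for routine instruments can have a large effect. The kidney has such a cutoff at roughly 6–8 nm, and light scattering, weighted by the sixth power of diameter, barely registers the small end of a population.

Our processing probably removes some of that small end. A derivative like this can still be circulating heavily at four hours, when its parent has left the blood. At 30 minutes both might be at their tumor peak, yet I could be amplifying dose in healthy tissue and reading the resulting inflammation as an antitumor response.

So three matching specifications don't give me the parent's pharmacokinetics, and the booking must wait. First I'll have both particles sized together by Taylor dispersion, looking for the 1–2 nm difference that DLS can miss. Even if they agree, I'll run both at treatment dose in our tumor model, with three mice each at 30 minutes, 1, 4 and 24 hours and 7 days. I need both metals measured in blood, tumor, kidney, liver, spleen and tissue under the beam. Then I'll stagger injections so that each group of four reaches the jig with tumor levels still high and blood and surrounding levels down.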